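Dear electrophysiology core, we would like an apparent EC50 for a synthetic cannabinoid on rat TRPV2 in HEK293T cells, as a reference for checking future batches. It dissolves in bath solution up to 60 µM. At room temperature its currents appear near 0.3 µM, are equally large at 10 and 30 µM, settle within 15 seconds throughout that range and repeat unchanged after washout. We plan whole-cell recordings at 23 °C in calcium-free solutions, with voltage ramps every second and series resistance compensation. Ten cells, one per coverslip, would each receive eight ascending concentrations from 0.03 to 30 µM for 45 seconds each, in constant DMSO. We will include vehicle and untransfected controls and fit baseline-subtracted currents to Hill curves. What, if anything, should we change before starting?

Your currents appear near 0.3 µM and have levelled off by 10 µM. Eight concentrations spaced evenly on a logarithmic scale from 0.03 to 30 µM give steps of about 2.7-fold, so you should have points on the baseline, about three on the rise and two on the plateau. That is enough to anchor a Hill curve. The highest concentration is half the solubility limit, making precipitation an unlikely cause of the plateau.

In an ascending series, the high concentrations also reach a cell that has been dialysed longer and already exposed to agonist. If TRPV2 sensitised or ran down, that history would distort the curve. But your responses settle and repeat unchanged after washout, and calcium-free solutions should remove a major route to desensitisation. Randomising the order would lengthen a six-minute recording with washes for little gain.

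Could the low concentrations be further from equilibrium than the high ones? That is a reasonable worry with a greasy compound that partitions into membranes and tubing. Here, though, currents settle within 15 seconds throughout the active range, and you allow three times that. Prompt, repeatable responses also argue against a slowly filling reservoir in the lines. Some steady loss remains possible, but an apparent EC50 can tolerate it under consistent delivery conditions.

Large currents suffer more voltage error than small ones, which could flatten the top of the curve, but you already compensate series resistance and describe nothing suggesting poor clamp. Constant DMSO keeps solvent from tracking dose, your controls address vehicle and endogenous currents, and 23 °C matches the conditions of your preliminary observations.

I would start as planned, with no changes. Fit each cell separately using the settled current at one fixed voltage, and report the geometric mean EC50 with its confidence interval across the ten cells. When future batches arrive, keep the perfusion hardware and solution preparation the same, so that a shift can reasonably be attributed to the compound. I am quite confident that this design will give you a usable reference, although only the recordings can show how tight it will be.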